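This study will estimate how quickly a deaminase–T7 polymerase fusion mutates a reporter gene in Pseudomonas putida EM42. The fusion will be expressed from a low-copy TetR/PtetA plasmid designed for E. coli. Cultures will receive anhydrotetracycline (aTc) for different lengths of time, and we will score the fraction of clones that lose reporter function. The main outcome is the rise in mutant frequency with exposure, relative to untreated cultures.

A hasty analysis would count mutagenesis from the moment of aTc addition and treat untreated cultures as spontaneous background. If the fusion is made all along, that understates the exposure and can make an active mutator look weak.

This happens with at least one TetR/PtetA cassette. Although regulated in E. coli, it is essentially always on in an EM42-derived strain, low copy number notwithstanding, and a highly active fusion under its control causes substantial mutagenesis without inducer. Other labs obtain induction in P. putida with other Tet designs, so we must establish how ours behaves.

1. We will place GFP in our cassette, keeping the backbone unchanged.
2. We will pick three independent transformants each of our working strain and E. coli, and grow empty-vector cells of both alongside them.
3. Each culture will be split and grown for 2 h with or without 0.5 µM aTc.
4. We will measure fluorescence by cytometry, subtract the matching host's empty-vector signal, and divide induced by uninduced values.
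5. E. coli must induce. If it does not, we will troubleshoot the plasmid and aTc before interpreting anything else.
6. P. putida passes if it is near background without aTc and bright with it. Bright untreated cells fail, and a ratio close to 1 marks constant expression.
7. With the fusion in place, we will also compare uninduced mutant frequency with that of cells lacking the fusion.

An always-on cassette is workable for continuous evolution, but our outcome requires a start time. Changing the deaminase or deleting the repair gene ung alters the amount of mutagenesis without supplying one.

If the construct fails, we will try replacing or retuning the regulator and, since that may not cure it, repeat both measurements. The time course will go ahead only with a version that stays off until aTc is added.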